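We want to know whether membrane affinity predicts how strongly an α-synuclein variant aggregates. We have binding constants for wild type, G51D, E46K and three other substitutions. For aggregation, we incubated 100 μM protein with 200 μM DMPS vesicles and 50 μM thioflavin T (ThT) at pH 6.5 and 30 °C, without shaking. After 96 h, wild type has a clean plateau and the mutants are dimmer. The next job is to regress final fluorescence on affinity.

ThT fluorescence arises when dye binds fibrils, and different fibril forms may light it up very differently. Approximately,

F(t) = background + Σ bᵢmᵢ(t),

where mᵢ is the mass of form i and bᵢ is its brightness per unit mass.

A constant F says nothing about forms that have yet to appear. On DMPS, wild type settles within a day, but G51D can wait about 200 h before rising, and E46K can climb in stages, with a third near 330 h. Both can reach 50 or more times the wild-type signal. A regression on the 96 h values could therefore have the wrong sign. The procedure follows from this.

1. Because the slowest variant sets the duration, repeat the incubation for at least 400 h, programming 600 h with readings every 20 minutes. Use foil-sealed nonbinding plates and 0.01% sodium azide.

2. Because saturation also flattens F, fix the gain with the wild-type plateau below 1% of full scale.

3. Because pauses can be long, consider stopping after 400 h only if all variants have risen and levelled. One unvalidated criterion is that each well's 12 h medians span under 5% of its total rise over the last 100 h. Any new rise restarts that clock. At 600 h, extend or label unfinished wells as still rising or not detected.

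4. Because structure can change at constant F, take a starting circular dichroism spectrum, then sample spare wells for spectra and electron microscopy at 200, 400 and 600 h. Confirm late rises through stronger β-sheet signal near 218 nm, visible fibrils and independent protein preparations.

5. Because bᵢ is unknown, obtain yield from the remaining soluble protein.

Now compare affinity separately with transition midpoints, heights and yield at several shared times. These timings come from one laboratory and do not guarantee completion, so inspect your own traces on a logarithmic axis before fitting.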